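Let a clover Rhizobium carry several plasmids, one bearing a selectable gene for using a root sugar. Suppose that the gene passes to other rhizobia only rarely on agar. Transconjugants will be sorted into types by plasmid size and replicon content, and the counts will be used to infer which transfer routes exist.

Counting types in one recipient confounds donor and recipient. Each fraction estimates P(type | recipient, culture), so an absent type might predominate elsewhere. Such dependence occurs with one Salmonella IncA/C–IncX1 donor, but labs' findings conflict, so test it in Rhizobium.

Isolating either variable requires holding the other fixed. Hence, split every independent culture among several recipients. Differences between recipients that recur across cultures implicate the recipient, while differences following cultures require more matings. Agreement leaves untested recipients undetermined. Therefore, report fractions per recipient and conclude only for those strains.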